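Can a measurement create the property it reports? Primary vascular cells appear bad at expressing plasmids, yet the delivered DNA probably causes this by alerting their innate defences. Temporarily blocking that signalling raises expression severalfold.

Astrocytes carrying APOE3 or APOE4 give equal calcium peaks in plain saline, although they differ in serum. Losing lipoproteins probably boosts the APOE3 cells alone. Each procedure alters the cells it was meant to reveal.

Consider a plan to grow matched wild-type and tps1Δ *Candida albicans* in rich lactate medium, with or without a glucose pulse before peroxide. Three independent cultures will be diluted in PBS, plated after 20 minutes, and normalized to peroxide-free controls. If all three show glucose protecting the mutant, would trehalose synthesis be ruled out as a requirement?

The cells must survive the assay's own manipulations, and any unequal effect will recur in every replicate. PBS corresponds to the DNA or the saline, and the mutant to the susceptible line. If glucose changes how injured cells tolerate dilution, apparent protection could rise or fall, so trehalose could be wrongly dismissed.

The mutant loses viability in PBS, apparently by hypoosmotic shock, and controls cancel this only when their fractional loss is identical. Repeat with sterile 1 M sorbitol for every quench, wash and dilution, after checking recovery against medium in each group. Use prototrophic strains, and give the mutant a lower peroxide dose, the same with and without glucose. Although the diluent alone cannot be credited, under these combined conditions you should expect glucose to protect only the wild type.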